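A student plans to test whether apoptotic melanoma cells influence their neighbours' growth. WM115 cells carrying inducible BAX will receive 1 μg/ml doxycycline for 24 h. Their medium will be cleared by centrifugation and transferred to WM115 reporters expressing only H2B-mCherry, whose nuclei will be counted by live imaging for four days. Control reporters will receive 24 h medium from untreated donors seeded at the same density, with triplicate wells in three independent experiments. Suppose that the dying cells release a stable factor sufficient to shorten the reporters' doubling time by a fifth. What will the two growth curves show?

Shortening the doubling time by a fifth raises the growth rate by 25%. Taking a rough baseline of 40 hours, treated reporters would double every 32 hours. Over four days, that gives 3.0 doublings against 2.4, or eightfold against about 5.3-fold growth.

Doxycycline travels with the medium at up to roughly 2 μM and is absent from the control. The reporters have no inducible BAX, but the drug can inhibit mitochondrial translation. Cancelling the factor would require a 20% fall in growth rate, whereas the likely cost at this dose is roughly zero to 10%. That could narrow the gap but is unlikely to close it.

Living control donors also consume more nutrients than dying ones. Roughly 200,000 cells per ml would use 1–2 mM glucose in a day, from 11–25 mM in common rich media. This modest difference should matter little while reporters remain sparse.

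The curves should therefore start together and separate progressively, with reporters in apoptotic-cell medium reaching roughly 1.5 times the control count by day four, or somewhat less if doxycycline slows them. Seeding low enough to accommodate eightfold growth will keep confluence from compressing the difference, and adding doxycycline to the control medium after collection would match the exposure.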